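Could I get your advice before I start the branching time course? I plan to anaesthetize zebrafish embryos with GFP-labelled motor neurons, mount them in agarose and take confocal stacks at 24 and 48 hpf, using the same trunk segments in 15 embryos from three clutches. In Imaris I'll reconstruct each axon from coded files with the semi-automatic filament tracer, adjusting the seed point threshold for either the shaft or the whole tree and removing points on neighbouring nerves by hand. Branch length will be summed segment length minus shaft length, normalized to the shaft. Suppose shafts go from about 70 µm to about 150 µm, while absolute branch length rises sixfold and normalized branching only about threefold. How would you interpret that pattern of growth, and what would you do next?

Your two fold changes fit together: the shaft lengthens about 2.1-fold, and six divided by 2.1 is about 2.8. What matters is whether the length passing from image to trace to subtraction is real branch.

The tracer could seed points on the surface of a bright shaft, creating spurs that survive subtraction and count as branches. However, these axons are thin, each spur would be roughly a micrometre or two long, and you are tuning and inspecting the seeds. A steady number of spurs per unit shaft would add a constant to both normalized values and shrink the fold change. To create your result, false segments would have to make up nearly two thirds of the branch length at 48 hpf, which would be obvious in an overlay. Faint, deep tips left untraced would more likely make you underestimate the later growth.

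The other question is whose branches you collect. If your line also labels secondary motor neurons, their axons join the same path by 48 hpf. Overlapping shafts then count once while their branches all count. This would still be real growth, but of the nerve's arbor.

I would read the pattern as branch growth outpacing shaft extension, giving nearly three times as much branch per micrometre of shaft, as expected when axons move from pathfinding to innervating muscle. Report shaft, absolute branch and normalized lengths together. Next, extract branch number, length and order from the same traces to separate new branching from elongation, and add a 36 hpf point. Use mosaic labelling if you need conclusions about individual neurons.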